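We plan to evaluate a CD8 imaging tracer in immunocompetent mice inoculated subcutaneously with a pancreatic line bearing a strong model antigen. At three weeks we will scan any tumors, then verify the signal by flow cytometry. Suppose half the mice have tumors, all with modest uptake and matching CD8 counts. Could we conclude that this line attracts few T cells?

Poor tracer penetration would be the usual worry, but your matching cell counts answer that.

What concerns me is that the quantity measured also decides which samples exist. When a host response can eliminate a graft, the strongest responders may leave nothing to examine. Early CD8 rejection could have removed half your cohort, so you might call the line poorly infiltrated on the evidence of its weakest responders.

Add a cohort given one intraperitoneal injection of 200 µg depleting anti-CD8 at inoculation, which can allow tumors in every animal. Scan at about three weeks, once blood counts recover. Expect abundant CD8 cells with exhaustion markers, probably sustained by continuing antigen supply, though they may not match an undisturbed infiltrate.

Should you go on to image immunotherapy, early blockade can prevent cures by radiation plus anti-CTLA4. Whether that applies to a start three weeks after depletion is unknown, so treat undepleted controls alongside and compare CD103 on tumor-specific CD8 cells.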